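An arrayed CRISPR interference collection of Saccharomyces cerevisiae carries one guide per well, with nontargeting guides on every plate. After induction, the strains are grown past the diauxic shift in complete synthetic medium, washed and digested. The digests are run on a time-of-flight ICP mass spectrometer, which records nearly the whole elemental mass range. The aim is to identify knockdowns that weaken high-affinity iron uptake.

A list of the wells with the least iron could omit even a strong FET3 knockdown. To see why, consider how each reading arises.

Cellular content reflects supply, dilution by growth and regulation. In sufficient medium, a cell with weakened uptake may still hold its iron near normal. Copper, cobalt, manganese and zinc can stay put too. An element that yeast does not need may be freer to vary, and molybdenum can rise by a fifth to twofold when iron uptake fails. Since that uptake requires copper, poor copper supply can do the same. Under other conditions, Fe or Cu does fall. The selection rule must therefore be high Mo or low Fe or low Cu.

The procedure follows from this.

1. The Mo-only pattern has thin support and no established mechanism, so pilot it. Confirm that your molybdate supply gives quantifiable cellular Mo. Measure Mo, Fe and Cu in fet3, ftr1 and ctr1 deletions and iron-limited wild type, using your own harvest and washes.
2. Shifts are modest, so grow four cultures per guide. Extract Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, plus Co and Cd if supplied.
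3. Normalize for biomass and plate, then compute Z = (strain value − reference median) / robust standard deviation. Start at 3.5 for Mo and −3.5 for Fe or Cu, adjusting by control recovery and false discovery rate.
4. Other defects also raise Mo, so sort the hits. High Mo alone, or with low Fe or Cu, first suggests iron deficiency. Accompanying low K and Mn suggest mitochondrial dysfunction, the main alternative. Low Mg, P and Co suggest the vacuolar ATPase.
5. Some mitochondrial and transcription defects raise only Mo, so confirm each candidate. Test growth under iron chelation, iron-regulon induction, and whether iron or copper restores growth and Mo. Check glycerol growth with and without those supplements, and record spent-medium pH.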